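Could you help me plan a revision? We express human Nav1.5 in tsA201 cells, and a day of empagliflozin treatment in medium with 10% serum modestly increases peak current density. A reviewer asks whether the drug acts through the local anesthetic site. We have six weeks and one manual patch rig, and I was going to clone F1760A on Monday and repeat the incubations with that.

Clone Y1767A first, and make F1760A only if time permits. F1760 earned its reputation in acute block, whereas Y1767A is the substitution that abolishes slow enhancement by empagliflozin or mexiletine. With your drug, F1760A may leave a partial increase that you cannot interpret.

1. While cloning, use your existing variance to set cell numbers for a modest effect. Work out your free drug concentration as total concentration times the unbound fraction in your medium.
2. Give half of each transfection drug and half vehicle for 24 hours, always running wild type alongside. Wash before patching.
3. Use roughly 15 mM bath sodium for voltage control, and verify that holding around −140 mV makes each construct fully available.
4. Report drug-to-vehicle ratios of peak density and the construct-by-treatment interaction, with cells nested in transfections. Y1767A should sit near one.
5. Address trafficking separately, using membrane staining and brefeldin A.

Tell the reviewer that a lost response is consistent with binding there. Direct binding evidence is lacking, and the substitution could change folding or gating.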